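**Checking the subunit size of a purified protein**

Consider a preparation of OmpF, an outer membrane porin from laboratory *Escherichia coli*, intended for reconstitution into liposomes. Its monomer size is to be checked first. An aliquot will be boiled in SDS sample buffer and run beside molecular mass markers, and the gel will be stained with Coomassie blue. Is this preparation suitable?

Heat deserves suspicion when a membrane-associated protein is missing from an immunoblot: with one antibody, native *Helicobacter pylori* ComFC is seen only if left unboiled. Here, however, the target is a porin's unfolded monomer, which is well known to run cleanly after boiling, and it is stained directly. In unheated SDS, OmpF remains largely folded and trimeric, so its position would misrepresent its subunit size. Boil the aliquot for five minutes, run the gel, and read the monomer against the markers.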